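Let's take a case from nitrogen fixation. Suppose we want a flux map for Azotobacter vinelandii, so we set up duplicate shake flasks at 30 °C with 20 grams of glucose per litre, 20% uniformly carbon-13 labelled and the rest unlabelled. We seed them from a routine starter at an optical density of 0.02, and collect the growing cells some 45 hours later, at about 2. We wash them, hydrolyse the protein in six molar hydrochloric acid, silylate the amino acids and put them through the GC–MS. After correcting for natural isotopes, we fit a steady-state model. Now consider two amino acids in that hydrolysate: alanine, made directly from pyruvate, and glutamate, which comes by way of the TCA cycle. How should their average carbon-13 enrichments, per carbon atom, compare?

We would expect the two to match, at about 20% carbon-13 per carbon atom. Glucose is the carbon source, and because the tracer is uniformly labelled, every position in it has the same one-in-five chance of being labelled. Whichever atoms a pathway keeps or discards, that chance stays the same. Even the carbon dioxide fixed to replenish the TCA cycle comes mostly from the culture's own respiration of that glucose.

What could undo this is a failure to reach isotopic steady state. Our starter was unlabelled, and its protein ends up in the hydrolysate, so we should ask how much it contributes. Growth from an optical density of 0.02 to 2 is a hundredfold increase, or between six and seven doublings. The original biomass is therefore roughly 1% of the harvest, enough to lower 20% enrichment to about 19.8%. That is comparable to GC–MS measurement error, too small to matter much to the flux fit, and shared by both amino acids. Nor will glutamate lag appreciably because of its longer route. Free metabolite pools turn over in seconds to tens of minutes, whereas we have grown the cells for 45 hours and made most of the protein in the last few doublings.

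So our first reading holds. Alanine and glutamate should have essentially equal average enrichments, close to 20%, and their different origins will show in how the labelled atoms are grouped within their fragments.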